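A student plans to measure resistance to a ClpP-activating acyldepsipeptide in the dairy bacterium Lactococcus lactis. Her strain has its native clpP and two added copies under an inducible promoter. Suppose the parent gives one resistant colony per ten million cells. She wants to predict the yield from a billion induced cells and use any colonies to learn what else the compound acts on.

Question 1. How many colonies should she plan for?

About a hundred, using the single-copy frequency. Cubing that frequency predicts essentially none, but assumes all three copies must mutate. In Bacillus subtilis with two extra clpP copies, resistant clones arise about as often as in the parent and have only one copy mutated.

Question 2. That behaviour isn't established for Lactococcus. What should she check before scaling up?

She should plate independent cultures of the parent and induced strain at the same multiple of each one's minimal inhibitory concentration. Similar counts per viable cell mean the copies have failed to mask resistance. She should also compare ClpP levels with and without inducer and drug, because in B. subtilis the drug induces the native copy far beyond both added copies combined.

Question 3. Would moderately resistant colonies indicate a second target?

Not by themselves. In B. subtilis, added-copy mutants are moderately resistant and native-copy mutants highly resistant. She should sequence every copy and promoter in each class before looking elsewhere.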